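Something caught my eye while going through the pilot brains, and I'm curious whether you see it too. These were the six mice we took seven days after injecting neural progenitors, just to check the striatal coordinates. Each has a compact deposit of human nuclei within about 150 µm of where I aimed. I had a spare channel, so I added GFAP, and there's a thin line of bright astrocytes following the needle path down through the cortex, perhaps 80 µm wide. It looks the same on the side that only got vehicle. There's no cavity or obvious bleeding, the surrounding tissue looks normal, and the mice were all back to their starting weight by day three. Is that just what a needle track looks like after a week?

Yes, that sounds like a normal needle track at seven days. Astrocytes upregulate GFAP along any penetration, and the response is near its peak around then. The matching line on the vehicle side points to the injection itself rather than your cells, and a band that narrow, with no cavity or bleeding, suggests clean surgery.

It should fade over the following weeks, though a faint line often persists and is handy for finding the trajectory in later sections.

With compact deposits within about 150 µm of target in all six mice, the pilot has done its job. I'd keep the coordinates and technique and go ahead with the main cohort.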